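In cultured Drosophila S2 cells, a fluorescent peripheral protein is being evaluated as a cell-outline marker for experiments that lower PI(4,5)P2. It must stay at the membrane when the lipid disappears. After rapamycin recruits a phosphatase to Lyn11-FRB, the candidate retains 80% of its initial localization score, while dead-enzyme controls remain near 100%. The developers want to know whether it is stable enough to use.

Define localization from mean membrane and cytosolic brightness as L = 100 × M/(M + C). Soluble EGFP gives a floor F, so complete release from baseline B reads 100 × F/B. Suppose F is 16. A baseline of 48 then yields 33%, but if the anchor lowers B to 20, complete release yields 80%. Dead-enzyme cells read 100% either way.

It follows that B must be measured unnormalized, with and without Lyn11-FRB, since such interference is unestablished in fly cells. Confirm apparent stability without the anchor, comparing constitutively active and inactive 5-phosphatase IV after roughly 14 hours and verifying depletion with a reporter.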